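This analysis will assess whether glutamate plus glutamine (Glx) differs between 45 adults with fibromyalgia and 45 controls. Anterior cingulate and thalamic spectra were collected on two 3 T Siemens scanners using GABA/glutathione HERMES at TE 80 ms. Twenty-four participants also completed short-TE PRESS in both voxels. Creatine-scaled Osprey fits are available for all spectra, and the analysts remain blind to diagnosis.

Because HERMES is the only source of Glx for most participants, this outcome will be exploratory. Neither its sum spectrum (SUM) nor its GABA difference spectrum (DIFF) reliably places adults in the same order as PRESS. Their biases also change with Glx level, so we will not rely on rescaling or tissue correction to restore agreement.

1. DIFF will be the prespecified estimate, and SUM will provide a sensitivity analysis. Both use every transient, but SUM, although free of subtraction, typically varies more between adults and can correlate with linewidth. This choice does not imply that DIFF is accurate. Estimates will never be pooled.
2. Findings elsewhere are mixed, so we will test that expectation before unblinding. For each region and scanner, we will tabulate each measure's coefficient of variation (CV = SD/mean) and linewidth correlation. Excess variation in the same participants will suggest measurement noise. Frequency drift will be reviewed because it changes Glx co-editing in DIFF.
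3. In the paired subset, each estimate will be compared with PRESS by consistency intraclass correlation and by Spearman correlation controlling for linewidth. Percentage differences will be regressed on pair means to detect proportional bias. An estimate may stand in for PRESS only if consistency exceeds about 0.75.
4. Required group size will be approximated as 16 × (CV/d)², where d is the percentage difference, for 80% power at two-sided α = 0.05. For d = 10, an assumed cingulate DIFF CV of 15% requires 36 per group. An assumed thalamic CV of 35% requires 196, so a null thalamic result would say little.
5. Group models will adjust for linewidth and scanner, and spectral quality will be compared between groups.

Any confirmatory follow-up will acquire same-voxel short-TE PRESS in everyone as its primary measure.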